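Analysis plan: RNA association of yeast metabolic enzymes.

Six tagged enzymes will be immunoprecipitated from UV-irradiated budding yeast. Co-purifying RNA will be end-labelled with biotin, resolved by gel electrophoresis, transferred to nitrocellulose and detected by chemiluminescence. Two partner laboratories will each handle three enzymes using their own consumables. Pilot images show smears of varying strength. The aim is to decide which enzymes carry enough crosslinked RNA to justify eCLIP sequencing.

Raw brightness will not determine selection, since nitrocellulose also retains non-crosslinked RNA and different products could favour one site's enzymes. This background is often near a tenth of the signal and can pass a fifth. Those estimates have a narrow basis, so we will measure our own.

Both sites will adopt one membrane product and run each enzyme from equal amounts of irradiated and unirradiated yeast in adjacent lanes. We will quantify the intended excision window at the same unsaturated exposure and subtract local background. The UV-independent share will be estimated as unirradiated signal divided by irradiated signal.

Shares above roughly 0.2 will prompt a split-sample transfer to a second product. A fall in unirradiated signal will implicate the membrane, whereas uniformly faint lanes will suggest poor crosslinking or recovery.

Foreign reads in inputs will be assessed separately, because low contamination can accompany high retention. Since retention seldom alters enrichment much, we will reject a product only after comparing input-normalized peaks across membranes against agreement between replicates.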